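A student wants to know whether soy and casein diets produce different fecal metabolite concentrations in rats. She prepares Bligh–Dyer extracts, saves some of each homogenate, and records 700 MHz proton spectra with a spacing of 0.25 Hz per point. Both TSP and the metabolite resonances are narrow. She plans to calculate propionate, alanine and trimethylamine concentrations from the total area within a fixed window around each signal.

Question 1: Why might her calculation mislead her, and how can she tell?

Answer: Narrow resonances can stand on broad background, probably from residual macromolecules. The measured area equals the true area plus mean background height times window width. Weak peaks are inflated most, and unequal backgrounds can imitate a dietary effect. Normalization only rescales this additive error. She should overlay equally scaled spectra, expand 1–5 ppm, look for fanning, and test whether the levels between peaks differ by diet. If the baselines are level and alike, no correction is needed.

Question 2: What should she do if the baselines disagree?

Answer: Her first choice is to ultrafilter fecal water from every homogenate. She rinses 3 kDa filters ten times to clear glycerol, then centrifuges the samples at 14,000 × g and 4 °C for 30 minutes. If that is too costly, she follows these steps.

1. Ultrafilter and measure matched aliquots from each diet.
2. Convert a search width to points with n = W/(Hz per point). The starting value of 175 Hz gives n = 700.
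3. For every phased extract spectrum, calculate z(i) = y(i) − min[y(i−n), …, y(i+n)].
4. Confirm that the first sixteenth of z holds no signals, and subtract its mean from all points.
5. Repeat at several widths, and apply the best match to the ultrafiltered baselines to both diets. Too small a width cuts into peaks, while too large a width spares background.
6. Exclude the water region, which is now wider, and quantify again.

Question 3: When can she believe the result?

Answer: The fanning should vanish, and any dietary difference should hold at nearby widths and in the ultrafiltered aliquots. Comparing raw and corrected integrals estimates the bias. Each comparison must use one preparation, since subtraction cannot recover metabolites lost in extraction or on fouled filters. Nor can it repair protein-broadened TSP. The limited evidence supports more consistent baselines rather than proven accuracy, so she should confirm her main concentrations by standard addition.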